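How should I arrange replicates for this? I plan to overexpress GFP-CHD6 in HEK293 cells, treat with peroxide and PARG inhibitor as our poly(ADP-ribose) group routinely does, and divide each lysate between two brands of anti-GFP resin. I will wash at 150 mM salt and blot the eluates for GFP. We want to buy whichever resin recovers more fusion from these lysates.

This resembles a risky design, in which an overproduced bait curbs the formation of its own ligand. Excess CHD6 does suppress peroxide-induced poly(ADP-ribose), even with PARG inhibited, so blotting its precipitates for the polymer invites a false negative. Binding is then better tested with immobilized biotin-tagged polymer.

That error requires the polymer to be what you measure. You are measuring GFP, and both resins receive the same lysate, so a shortage of polymer cannot spoil the comparison.

Go ahead with three independent transfections. Split each lysate equally, use matching bead volumes, and run both eluates beside their input on one gel. Keep exposures unsaturated, calculate the fraction recovered, and compare the resins as pairs within each transfection.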